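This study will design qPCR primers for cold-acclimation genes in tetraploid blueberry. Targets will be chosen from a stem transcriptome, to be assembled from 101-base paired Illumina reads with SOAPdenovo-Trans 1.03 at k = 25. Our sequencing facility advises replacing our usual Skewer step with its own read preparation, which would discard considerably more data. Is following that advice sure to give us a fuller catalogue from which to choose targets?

**Rationale.** Yes, provided the preparation is the one below, it gives a more complete assembly under these conditions. Light Skewer trimming would forfeit around half of the conserved BUSCO genes otherwise recovered, and we cannot design primers from transcripts that never assemble. The small completeness benefit usually gained from light trimming belongs to Trinity and Trans-ABySS. A fuller catalogue does not guarantee any particular gene, so each target will be looked up individually.

**Read processing.** We will apply default Rcorrector, followed by Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, in that order. These settings will stand even if nearly a quarter of the reads are removed. Uncorrected files will be retained to check primer sites for variants that correction might obscure.

**Assembly and selection.** Surviving reads will be assembled at k = 25, at k = 21 and with multiple k-mers, then compared with a Trinity assembly. After strict filtering, the latter two options can match or surpass Trinity's completeness. We will design primers from the most complete assembly with acceptable contiguity and accuracy.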